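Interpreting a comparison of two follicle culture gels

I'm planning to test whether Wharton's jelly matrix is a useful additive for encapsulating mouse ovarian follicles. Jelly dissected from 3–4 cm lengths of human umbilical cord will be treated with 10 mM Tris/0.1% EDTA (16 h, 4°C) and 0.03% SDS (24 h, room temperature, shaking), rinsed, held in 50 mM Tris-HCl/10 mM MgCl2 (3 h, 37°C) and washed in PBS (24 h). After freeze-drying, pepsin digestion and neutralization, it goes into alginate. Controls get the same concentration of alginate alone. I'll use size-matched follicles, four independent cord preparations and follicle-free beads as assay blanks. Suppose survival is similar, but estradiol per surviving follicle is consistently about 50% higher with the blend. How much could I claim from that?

The matrix first passes through hypotonic buffer, SDS and long washes, each of which could remove active material. Fibrillar collagen should largely survive such mild detergent, while some hyaluronan, sulfated glycosaminoglycans and soluble factors will leave, and pepsin will cleave other proteins. These losses change what the additive contains, but they cannot invalidate an increase produced by the finished material. They only limit its attribution to native jelly or a particular component.

The estradiol could also originate in the cord, which has been bathed in pregnancy steroids. Follicle-free blend beads reveal carried-over estradiol or assay cross-reactivity, although they would miss precursors that follicles convert to estradiol. However, each small bead contains matrix from roughly milligrams of tissue, after nearly three days of extraction and washing. The abundant sulfated precursors are water-soluble, detergent helps remove the others, and medium changes deplete any remainder. Enough surviving to sustain a 50% increase is unlikely.

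Once secreted, estradiol must leave the bead to be measured, so unequal retention is a further possibility. A small steroid crosses either dilute gel quickly relative to a feeding interval, and the bead is a small part of the culture volume. Binding to added protein would tend to lower the blend's reading, so it is a poor explanation for a rise.

With low blanks and agreement across four cords, the supportable claim is that processed Wharton's jelly matrix raises estradiol output per surviving mouse follicle by about 50% over the same alginate alone, with no evident survival penalty. That makes it a promising additive. The result does not distinguish more granulosa cells from greater output per cell, or biochemical signalling from altered gel mechanics. A claim of better oocytes would need maturation and developmental data.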